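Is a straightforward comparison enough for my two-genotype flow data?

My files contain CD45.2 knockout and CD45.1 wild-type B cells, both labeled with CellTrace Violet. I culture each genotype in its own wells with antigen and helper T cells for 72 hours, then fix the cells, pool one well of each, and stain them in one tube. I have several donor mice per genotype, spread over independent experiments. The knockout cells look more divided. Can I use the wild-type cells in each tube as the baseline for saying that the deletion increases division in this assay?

Yes, you can. The time to worry about a wild-type baseline is when both genotypes respond in the same mouse or well and compete for something limited, such as T cell help. A stronger mutant can then slow its neighbors, and you need parallel wild-type:wild-type mixes to learn which side changed. Your cells did all their dividing in separate wells and met only after fixation. The knockout could not have taken help from the wild-type cells, so the usual analysis applies.

1. Gate single B cells, exclude dead cells if you added a fixable viability dye, and separate the genotypes by CD45 allotype.

2. Locate the undivided peak using unstimulated, labeled cells from each donor. Choose one definition of highly divided, such as four or more divisions, and apply it throughout.

3. Calculate the highly divided fraction within each genotype, using that genotype's own cell count as the denominator.

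4. Average replicate wells to obtain one value per donor mouse. Additional wells improve that value's precision, but your sample size is the number of donors.

5. Plot the donor values by genotype and mark which experiment each came from. Check that the direction of the difference is consistent between experiments.

6. Fit a model with genotype as the effect of interest and experiment as a block. Report knockout minus wild type in percentage points, with its 95% confidence interval.

As in any genotype comparison, the donors should be matched for background, age and sex, and the wells should have received the same cell numbers, antigen dose and helper preparation.

If the interval lies above zero, you can say that knockout B cells divide more than wild-type cells under these culture conditions. State in your methods that pooling followed fixation, so readers understand why both genotypes appear in one file.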